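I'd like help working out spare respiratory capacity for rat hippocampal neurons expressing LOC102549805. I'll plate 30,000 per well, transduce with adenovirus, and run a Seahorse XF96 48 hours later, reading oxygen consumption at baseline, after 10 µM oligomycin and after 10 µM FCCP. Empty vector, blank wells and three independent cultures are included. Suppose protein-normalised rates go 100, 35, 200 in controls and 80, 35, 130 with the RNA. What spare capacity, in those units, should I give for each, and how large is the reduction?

Spare capacity is the FCCP rate minus the baseline rate, so what matters is whether that subtraction holds for your neurons. You have no rotenone/antimycin step, but non-mitochondrial oxygen consumption contributes to both readings and cancels, provided it stays steady during the run. You would need that step to express the reserve as a percentage of mitochondrial basal respiration.

The method also assumes that cells can keep supplying substrate once uncoupled. Robust cell lines can lean on glycolysis after oligomycin, whereas neurons do this less well, and excess FCCP can depress their respiration. If 10 µM is the final concentration, it is high, although a port concentration of 10 µM would give a conventional dose of roughly 1 µM. Your controls reach twice baseline and almost six times the oligomycin rate, which argues against serious collapse. To erase the difference, the dose would have to suppress the RNA group by 50 units more than the controls. Nothing in these readings points to that, though a short FCCP titration in both groups, with pyruvate in the medium, would confirm that you are at the peak.

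Give a spare capacity of 100 units for controls (200 − 100) and 50 units with LOC102549805 (130 − 80). That is a reduction of 50 units, or 50%, under your stated FCCP conditions. The oligomycin value of 35 does not enter this calculation. Work it out within each independent culture before averaging.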